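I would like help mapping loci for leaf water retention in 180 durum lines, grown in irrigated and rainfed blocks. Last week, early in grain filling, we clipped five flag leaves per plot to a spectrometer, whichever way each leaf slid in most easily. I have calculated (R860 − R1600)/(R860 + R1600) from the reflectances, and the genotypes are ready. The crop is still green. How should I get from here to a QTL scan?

Repair the phenotype first, because your readings probably mix leaf faces. A flag leaf's underside tends to reflect more at 860 nm and less at 1600 nm, and both raise your index without any extra water. This can outweigh irrigation. If lines differ in how their leaves twist, you could even map which side met the probe.

1. While the crop is green, scan and label both faces of the same leaves in both regimes.
2. Plot lower-minus-upper reflectance against wavelength to see which bands shift.
3. Fit index ~ face × regime, with line, plot and leaf as random effects. The gap can change with irrigation, so do not subtract a constant.
4. Fit the PROSPECT leaf model to each spectrum and test its equivalent water thickness likewise. Expect little face effect, though the evidence is limited.
5. Check a subset against (fresh mass − dry mass)/area.

If water thickness responds to regime but not face, extract it from last week's spectra and map its line means. Otherwise, rescan on one face before mapping.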